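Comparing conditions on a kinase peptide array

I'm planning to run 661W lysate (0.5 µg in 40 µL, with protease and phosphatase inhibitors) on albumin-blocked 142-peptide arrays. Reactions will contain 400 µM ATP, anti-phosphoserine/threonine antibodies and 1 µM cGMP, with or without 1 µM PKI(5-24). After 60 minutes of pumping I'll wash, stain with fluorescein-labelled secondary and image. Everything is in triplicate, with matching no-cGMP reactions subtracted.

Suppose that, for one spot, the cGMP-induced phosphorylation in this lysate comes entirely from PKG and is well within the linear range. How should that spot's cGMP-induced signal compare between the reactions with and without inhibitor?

Once the lysate is diluted into the reaction, PKG meets ample ATP and enough cGMP to activate it substantially. With each pumping cycle it passes the immobilised peptide and adds phosphate, which the phosphatase inhibitors help preserve through to washing. Any free PKA catalytic subunit does likewise unless PKI captures it.

The first concern is that PKG, a close relative of PKA, might also bind this pseudosubstrate. However, PKI(5-24) inhibits PKA at low nanomolar concentrations, whereas appreciable PKG inhibition needs roughly tens of micromolar or more. At 1 µM, PKG should lose a few percent of its activity at most.

A second concern is whether PKG stays active for the hour, since phosphodiesterases can consume its cGMP. Each reaction holds 40 pmol, so 0.5 µg of lysate would need an activity of roughly 700 pmol per minute per milligram to remove half. Some loss is possible, but it should be similar in both arms, because PKI does not directly inhibit these enzymes and regulation through PKA should be slight in such dilute lysate.

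Finally, PKI may dim the raw spot by removing basal PKA activity. That contribution also disappears from the matching no-cGMP reaction, so within the linear range it cancels on subtraction.

The cGMP-induced signal should therefore be essentially the same with and without PKI, giving a ratio near one, even if both raw intensities are lower with the inhibitor.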